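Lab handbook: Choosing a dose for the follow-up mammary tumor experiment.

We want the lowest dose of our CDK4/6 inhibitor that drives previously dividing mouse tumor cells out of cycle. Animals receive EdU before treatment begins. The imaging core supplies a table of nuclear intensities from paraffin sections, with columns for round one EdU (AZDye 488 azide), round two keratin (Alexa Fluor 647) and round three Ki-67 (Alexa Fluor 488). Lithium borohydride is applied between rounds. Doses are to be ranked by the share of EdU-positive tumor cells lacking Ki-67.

Ki-67 was recorded in the same channel as EdU, after the click. The two intervening bleaches would clear a green antibody, but clicked AZDye 488 remains strong. Cells that have lost Ki-67 will still read as positive, so an effective dose could look no better than vehicle.

1. Do not rank doses from this table. Without a control demonstrating EdU removal, it supports neither drug failure nor success.
2. Request adjacent sections with Ki-67 in a channel well away from green, and allow no green stains after the click. This change matters most because it makes the two measurements independent.
3. Where green Ki-67 is unavoidable, have it imaged first, bleached for 15 minutes with 1 mg/mL lithium borohydride, and verified blank before clicking. This order works because the click tolerates earlier borohydride.
4. Specify a 30-minute click in PBS using 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Azide at 2–10 µM gives more background.
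5. Have the rounds registered on a persistent DNA dye, such as Vybrant DyeCycle Violet, so that each row describes one nucleus. Neither DNA nor EdU requires a second staining.
6. Ask for an image after each bleach and before restaining, at the following round's settings. With matched settings, the residual fraction is (post-bleach intensity − background) / (pre-bleach intensity − background). Measure it locally, because the evidence for persistence is qualitative and supplies no correction factor.
7. Include a neighboring section that receives everything except the Ki-67 antibody. The percentage of its EdU-positive nuclei crossing the Ki-67 threshold estimates the false positives that could conceal a drug effect.
8. Once that control is clean, divide EdU-positive, Ki-67-negative tumor cells by all EdU-positive tumor cells for each animal. Choose the dose by comparison with vehicle, because some labeled cells lack Ki-67 even without treatment, depending on timing and staining sensitivity.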